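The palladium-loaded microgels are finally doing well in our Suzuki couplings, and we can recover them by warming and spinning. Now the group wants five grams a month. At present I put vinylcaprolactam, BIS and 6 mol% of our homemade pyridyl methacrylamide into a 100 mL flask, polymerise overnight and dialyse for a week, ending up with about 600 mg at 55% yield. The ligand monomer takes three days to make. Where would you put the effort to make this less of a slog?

I'd put the effort into making one large batch a month and replacing the dialysis with the warm spin you already use for recovery. Even at 55% yield, five grams takes only about 9 g of total monomer, so ten times your present recipe covers it with some to spare.

Try a threefold batch first, then move to a 1 to 2 L flask with an overhead stirrer and internal probe. Keep the concentrations the same, sparge for 45 to 60 minutes, and watch for an exotherm after initiation. Check size, palladium loading and one standard coupling against your current material before going to full scale.

To purify, spin under your usual warm conditions, redisperse in cold water and repeat three or four times, which should take a day or two. Prewarm the rotor, let the particles swell fully between spins so that trapped monomer escapes, and use the gentlest spin that works, since hard pellets are slow to redisperse. An NMR spectrum free of vinyl signals tells you when to stop. If centrifuge capacity is the limit, tangential flow filtration is worth setting up for a monthly job.

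Make the ligand monomer in bulk, too. You probably need only 0.7 to 1 g a month, so a 5 to 6 g batch, stored dry and dark in the freezer, turns those three days into a twice-yearly chore. Commercial 4-vinylpyridine is an option if that synthesis won't scale, but you would have to revalidate a catalyst that finally works.

Yield comes last. If you use unbuffered persulfate, try a few millimolar sodium bicarbonate on the small scale, because vinylcaprolactam hydrolyses as the mixture turns acidic. Recheck the ligand content if the yield rises, as extra vinylcaprolactam will dilute it. Otherwise, leave the recipe alone, store the microgels unloaded, and add palladium to portions as people need them.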